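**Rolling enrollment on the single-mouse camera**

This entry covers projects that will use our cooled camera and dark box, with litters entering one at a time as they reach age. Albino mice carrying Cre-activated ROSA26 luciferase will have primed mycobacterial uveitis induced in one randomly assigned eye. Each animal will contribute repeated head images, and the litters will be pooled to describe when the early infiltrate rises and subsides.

1. **Breed with LysM-Cre (Lyz2-Cre).** This choice matters more than any later step. S100A8-Cre looks suitable for a neutrophil-rich infiltrate, but it does not consistently separate acutely inflamed and fellow eyes in live mice in this model. LysM-Cre gives a modest separation, largest at about day 2.

2. **Put controls in every intake.** Never inject the fellow eye, and give primed sham animals 1 µl of intravitreal PBS. Two eyes can differ without uveitis, and the shams show by how much.

3. **Book the camera for baseline, day 2, day 7 and weekly sessions thereafter.** Count from each litter's own induction date so that none misses the peak.

4. **Wait ten minutes after luciferin, then acquire three or four exposures lasting three minutes apiece.** Stagger the injections, since mice waiting for the box would otherwise be imaged after different delays.

5. **Express each eye's flux as a ratio to head fur flux, and subtract the fellow ratio from the injected ratio.** Background is high and uneven even with the recommended driver. This calculation is serviceable, although it has not been shown to beat other corrections. It will not salvage S100A8-Cre images.

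6. **Label the result as relative myeloid signal.** The driver marks several myeloid populations, and the light is not calibrated to cell numbers. Assign separate animals to Ly6G flow cytometry for the neutrophil percentage.

7. **Assess late disease by optical coherence tomography.** Contrast is gone by roughly five weeks while mild uveitis continues, so equal brightness does not establish recovery.

8. **Pilot any proposal to retain S100A8-Cre.** Image several induced and sham mice at baseline and day 2, with tomography to confirm disease. Require consistent normalized contrast beyond baseline and sham differences, since an occasional bright eye occurs even with this line. Without that evidence, enroll only LysM-Cre litters.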